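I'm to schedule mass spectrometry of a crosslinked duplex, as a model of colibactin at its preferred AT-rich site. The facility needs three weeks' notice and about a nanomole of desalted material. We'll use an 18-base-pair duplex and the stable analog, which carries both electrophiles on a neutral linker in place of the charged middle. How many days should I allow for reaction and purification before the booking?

Any timetable depends on yield, and I'd be estimating that from a parent compound with a binding element that my reagent lacks. An element of this kind can be both an anchor at one sequence and an obstacle at another. Once it's gone, the old target may become one of the worst, however sound the reactive chemistry.

The charged middle is probably what attracts colibactin to AT-rich DNA and keeps it from GC centers. I could spend the three weeks scaling up a faint band, blame the stock, and arrive with too little to measure.

So I have to allow for a reversed preference, with good crosslinking at GC centers and very little at the native site. That's established for just one analog under acidic conditions, which makes a pilot the first item on the calendar.

I'll compare matched single-site duplexes carrying zero, one or two central GC pairs, plus substitutions at reacting and flanking positions. Producing bacteria and an isogenic nonproducer will supply the colibactin comparison. I'll rank crosslinked fractions within each agent at subsaturating exposure, and map adducts, since a blank crosslink lane could hide reaction on one strand. Then I'll set the scale and date from the measured native-site yield. If only a GC-centered duplex gives enough, I'll describe it as an analog adduct at a different site.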